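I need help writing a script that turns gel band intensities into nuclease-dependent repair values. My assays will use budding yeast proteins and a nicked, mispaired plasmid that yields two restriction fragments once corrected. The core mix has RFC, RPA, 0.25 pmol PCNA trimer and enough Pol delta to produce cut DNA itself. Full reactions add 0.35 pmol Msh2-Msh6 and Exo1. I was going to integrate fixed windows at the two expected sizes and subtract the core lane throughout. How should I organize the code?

The ratio of 1.4 Msh2-Msh6 per PCNA trimer matters more than anything in the code. At that level Msh2-Msh6 nearly wipes out the core's strand-displacement product, conceivably by tying up PCNA, and Exo1 brings product back. Automatic core subtraction would understate Exo1 on every gel.

1. Read each lane's protein amounts from a sample sheet.

2. Require three nuclease-free controls: core, core with Msh2-Msh6, and core with Msh2-Msh6 plus PCNA clearly exceeding it. Flag suppression when product is present, drops away and rebounds.

3. Add a window for the slowed, flap-bearing fragment. Its partner runs normally, so that band cannot distinguish mature product.

4. Calculate total cut DNA as all fragment intensity divided by all DNA intensity in the lane. Estimate mature product by multiplying this by normal / (normal + slowed) for the fragment that can carry the flap. Output both.

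5. Make the baseline an explicit setting, and stop if its lane is missing.

When suppression is flagged, have the script start by subtracting the Msh2-Msh6 lane without Exo1 at matching PCNA.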